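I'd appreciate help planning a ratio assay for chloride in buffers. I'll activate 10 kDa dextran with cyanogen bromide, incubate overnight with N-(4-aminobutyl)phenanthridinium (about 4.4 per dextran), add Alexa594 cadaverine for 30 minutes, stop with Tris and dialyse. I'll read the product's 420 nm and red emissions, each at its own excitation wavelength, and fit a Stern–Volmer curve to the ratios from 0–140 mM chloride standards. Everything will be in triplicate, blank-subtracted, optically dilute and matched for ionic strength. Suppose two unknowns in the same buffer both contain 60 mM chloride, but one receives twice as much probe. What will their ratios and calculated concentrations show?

Let's write down the two signals. Blue emission is proportional to probe concentration divided by (1 + K[Cl]), because chloride quenches phenanthridinium collisionally. Red emission is proportional to probe concentration and essentially independent of chloride. When we divide one by the other, probe concentration cancels.

Could the neighbouring Alexa594 disturb the sensor? Energy transfer or contact quenching could dim the blue dye and change K. However, that happens within each dextran molecule, so it is the same in standards and unknowns from one batch, and our calibration absorbs it. To spoil the assay it would have to remove most of the chloride response, which is unlikely given the modest spectral overlap.

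We would need a concentration-dependent effect, such as reabsorption or aggregation, to separate the two unknowns. Optically dilute solutions of a soluble dextran leave little room for either.

So we expect the sample with twice the probe to give about twice the signal in both channels, with the same ratio, and both unknowns should calculate to about 60 mM. With R as blue over red and R0 its chloride-free value, we use [Cl] = (R0/R − 1)/K, keeping the probe batch and instrument settings the same throughout.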